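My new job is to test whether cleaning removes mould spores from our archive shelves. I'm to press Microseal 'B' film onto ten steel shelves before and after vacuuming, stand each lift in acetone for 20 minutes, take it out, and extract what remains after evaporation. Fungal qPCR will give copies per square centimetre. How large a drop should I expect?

There are two handovers here, from surface to collector and from collector to liquid, and I'd be analysing only the end of the chain. Whatever fails to come through gets counted as never having been there. That is especially awkward when a low number is what everyone hopes for.

The handover I distrust is the one into acetone. Extracting the residue of an acetone or ethanol soak can wipe out the qPCR signal from spores on this film, though no one knows at which point it goes. So I may see no drop, just negatives before and after, and someone could take those as proof of clean shelves.

I'll bead-beat the lifts themselves. This adhesive withstands beating, and spores on it yield about what they would if pipetted in directly. Each 3 × 1 cm piece goes, loosely folded with its glue accessible, into a PowerSoil Pro tube with 800 µL of lysis buffer. It gets two rounds of three 45-second bursts at 4.5 m/s, with ice after each round. Since our moulds may behave differently, I'll first dry known amounts onto film and check that they match film-free aliquots before estimating any drop.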